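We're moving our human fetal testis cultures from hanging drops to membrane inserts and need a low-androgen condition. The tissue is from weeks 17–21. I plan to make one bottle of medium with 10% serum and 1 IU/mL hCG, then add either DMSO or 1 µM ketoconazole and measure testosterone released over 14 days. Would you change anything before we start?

I would make that bottle without hCG, since stimulation can hide ketoconazole's partial block and leave your treated tissue with normal androgen output. Put the 1 IU/mL hCG in separate wells to demonstrate responsiveness. Tissue this old secretes enough on its own, though you should confirm that larger insert volumes keep testosterone quantifiable.

Pool each insert's 48-hour collections across 14 days and compare against vehicle from the same fetus, expecting a drop of roughly a third. Outcomes vary among groups, so first try both treatments with and without hCG on your inserts.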